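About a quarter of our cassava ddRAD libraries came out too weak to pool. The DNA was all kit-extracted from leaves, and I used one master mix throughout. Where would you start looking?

I'd start with the input DNA, particularly inhibitor carryover. Cassava leaves contain phenolics, polysaccharides and latex that can survive kit extraction and impair digestion or ligation. With one master mix and three quarters of the libraries working, the shared reagents are unlikely to be at fault.

First, compare library yields against extraction batch, leaf age, purity ratios and plate position. Low 260/230, tinted or viscous eluates, or failures among samples needing the largest DNA volumes all suggest inhibitors. Failures along rows, columns or edges point instead to pipetting, evaporation or bead loss, and those samples should only need repeating. Check whether weak libraries share barcodes across plates, too, as that implicates particular adapters.

The next suspects are too little DNA and degraded DNA. Take six weak samples and three good ones, measure them by Qubit, and run them on a gel. NanoDrop can overestimate DNA severalfold, so if you normalised that way, correcting the input may be enough. Smeared DNA needs extracting again.

To test inhibition directly, mix some of each extract with about 200 ng of unmethylated lambda DNA and digest under your library conditions, alongside lambda alone. Incomplete cutting only in the weak samples is your answer. Clean those with 1x SPRI beads and two 80% ethanol washes, then requantify and remake a few libraries at equal input, typically 100 to 300 ng. Include a previously good sample as a control.

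If cleanup doesn't rescue them, extract about 50 mg of very young leaf using CTAB with 2% PVP, fresh mercaptoethanol and a chloroform step. Freeze or silica-dry the leaves promptly to limit browning.

Avoid rescuing weak libraries with extra PCR cycles, which adds duplicates without recovering missing loci. When you remake them, keep the size selection window identical so that both batches sample the same loci.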